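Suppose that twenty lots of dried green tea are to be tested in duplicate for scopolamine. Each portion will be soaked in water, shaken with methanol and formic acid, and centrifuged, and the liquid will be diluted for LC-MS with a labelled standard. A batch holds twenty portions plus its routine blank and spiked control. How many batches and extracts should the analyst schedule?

The count depends on whether one extract fairly represents each portion. Where a target divides between fractions, examining just one understates it, as when a fluorinated sugar phosphate is sought in bacterial cells although most lies in their medium.

Soaking tea brings that risk to mind. In citrate QuEChERS it markedly lowers tropane signals, probably because the protonated alkaloids remain in a separate aqueous layer, and that method is best begun with acetonitrile alone and 30 minutes of shaking.

Such partitioning requires two liquids. Here, water and methanol remain a single phase, and the soaking water becomes part of the extract that is sampled. The analyst should therefore soak as planned and schedule two batches, giving forty sample extracts and four controls, alongside the usual calibration.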